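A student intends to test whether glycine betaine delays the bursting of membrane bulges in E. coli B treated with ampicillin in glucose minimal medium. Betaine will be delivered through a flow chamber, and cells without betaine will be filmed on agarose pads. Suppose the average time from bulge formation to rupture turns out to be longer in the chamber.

Does this demonstrate protection?

No. Perfusion alone lengthens average bulge lifetimes in cephalexin-treated MG1655 in LB, probably by detaching bulges that then persist without growing. That isn't established for this strain, drug or medium, so she should allow for it.

What extra scoring is worth trying?

She can record detachment separately and report each condition's detached fraction with its lifetimes.

Which comparison should she make?

She should match the chamber, flow rate, ampicillin and medium switch, omit betaine, and credit betaine only with the delay beyond that control.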